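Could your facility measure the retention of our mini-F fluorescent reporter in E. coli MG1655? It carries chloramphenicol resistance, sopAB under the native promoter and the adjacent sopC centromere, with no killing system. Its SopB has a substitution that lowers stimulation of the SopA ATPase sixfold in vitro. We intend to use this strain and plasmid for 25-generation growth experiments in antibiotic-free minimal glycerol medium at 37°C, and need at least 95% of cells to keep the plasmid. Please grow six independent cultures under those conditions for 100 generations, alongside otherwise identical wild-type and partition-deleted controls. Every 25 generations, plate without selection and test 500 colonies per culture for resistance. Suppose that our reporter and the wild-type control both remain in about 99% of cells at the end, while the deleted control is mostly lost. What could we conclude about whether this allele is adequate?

Losing 1% over 100 generations corresponds to roughly one loss per ten thousand cells per generation, which predicts about 99.75% retention at generation 25. Your limit allows a loss rate some twenty times higher. With 3,000 colonies per time point, counting uncertainty near 99% is about 0.4 percentage points, and we would also have measured generation 25 directly.

Could the plasmid look that stable for a reason unrelated to partition? A high copy number can make random inheritance sufficient, and residual antibiotic could remove cells that lose it. Either would also protect the partition-deleted control, which has the same backbone and medium and is mostly lost. There is no killing system to conceal plasmid-free daughters. Integration into the chromosome could preserve resistance, but it is far too rare to explain nearly every cell in six independent, unselected cultures. Plating without selection gives the cells that have lost the plasmid their fair chance to be counted.

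The match to wild type needs a little care, because both values sit close to 100%. With only about thirty sensitive colonies in each group, a modest difference in loss rate could go unnoticed. That would matter if you wanted to claim that the substitution has no effect on partition, but it cannot bring you anywhere near 95%. Nor does the sixfold biochemical defect contradict the result, since retention need not fall in proportion to ATPase stimulation, and the remaining activity may simply be enough. It might not be enough at another growth rate or with another cargo, but we would be testing your actual reporter in your strain, medium and temperature, for four times as long as you need.

On that outcome, you could conclude with high confidence that the allele is adequate for your 25-generation experiments. We would run the measurement as you have specified it, and you could then use the plasmid as it is, without restoring wild-type SopB or adding selection.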